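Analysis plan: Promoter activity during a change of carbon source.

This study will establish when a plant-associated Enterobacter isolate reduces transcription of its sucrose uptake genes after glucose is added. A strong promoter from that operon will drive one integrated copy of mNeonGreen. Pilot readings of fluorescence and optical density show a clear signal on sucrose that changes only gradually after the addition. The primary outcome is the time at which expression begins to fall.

Because stable protein conceals shutoff, the primary analysis will use mNeonGreen carrying the ASV degradation tag. The customary AAV tag was characterized mainly on plasmids and can make an integrated reporter undetectable. ASV, though classed as slow, should give this unusually tag-sensitive protein a half-life of about an hour. Turnover varies by species and findings vary by laboratory, so we will first verify signal above nonfluorescent cells and measure decay after translation arrest against an untagged reporter at the same locus.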